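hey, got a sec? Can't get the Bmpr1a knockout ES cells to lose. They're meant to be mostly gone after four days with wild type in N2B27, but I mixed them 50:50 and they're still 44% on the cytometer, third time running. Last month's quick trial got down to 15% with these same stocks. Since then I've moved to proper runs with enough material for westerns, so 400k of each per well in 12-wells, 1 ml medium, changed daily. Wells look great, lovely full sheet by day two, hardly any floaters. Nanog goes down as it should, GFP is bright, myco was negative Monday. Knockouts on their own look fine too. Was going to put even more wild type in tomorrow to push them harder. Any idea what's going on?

My bet is overcrowding, so don't add more wild type. You're seeding over 200,000 cells/cm², about ten times what I'd start with. That many cells exhaust 1 ml of medium quickly, and running short of proline can protect the knockouts. They survive on an amino acid starvation response, driven by ATF4, which wild-type neighbours seem to shut off by making them take up more proline. The density effect doesn't hold in every lab, and proline depletion is only the likely reason, so check it in your cells.

Go back to last month's seeding density. Alongside it, try 20k, 40k and 80k of each per well, plus your current 400k, with knockout-only controls at matching total densities. Feed 2 ml daily and take absolute counts on days zero, three and four. If the loss returns at lower density, that's your answer. For westerns, use 10 cm dishes at that same density per cm². Don't force it with excess proline, which can kill wild type too.

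If none of the densities works, compare your N2B27 batch (it should have about 0.2 mM proline) and coating with the trial's, then thaw earlier vials.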